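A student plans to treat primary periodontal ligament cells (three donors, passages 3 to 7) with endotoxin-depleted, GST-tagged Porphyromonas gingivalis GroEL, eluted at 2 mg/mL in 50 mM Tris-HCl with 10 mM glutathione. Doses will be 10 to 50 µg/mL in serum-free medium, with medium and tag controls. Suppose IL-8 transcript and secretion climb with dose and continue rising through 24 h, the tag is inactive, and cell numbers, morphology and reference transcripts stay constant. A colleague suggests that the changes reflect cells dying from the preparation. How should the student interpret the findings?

She should conclude that GroEL induces a dose- and time-dependent IL-8 response in these periodontal ligament cells. The findings do not support cell death as the explanation.

Toxicity substantial enough to drive the result should cause rounding, detachment, falling cell numbers or declining reference transcripts, especially at the highest dose by 24 hours. None of these occurs. Leakage from dying cells also would not explain a sustained rise in IL-8 mRNA together with secreted protein, which points to continuing synthesis by living cells. Stable reference transcripts mean that the increase is not a normalisation artefact.

The buffer is an unlikely source of harm. Even 50 µg/mL is a 40-fold dilution of the stock, leaving 1.25 mM Tris and 0.25 mM glutathione, which cultured cells ordinarily tolerate well. Endotoxin depletion and the inactive tag control further support attributing the effect to GroEL. She can report increased IL-8 expression and secretion at 10 to 50 µg/mL, with no evident cytotoxicity over 24 hours.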